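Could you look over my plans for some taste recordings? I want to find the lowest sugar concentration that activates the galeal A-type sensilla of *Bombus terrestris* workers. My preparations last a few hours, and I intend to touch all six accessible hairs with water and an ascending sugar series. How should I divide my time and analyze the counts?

Spend that time on the three hairs nearest the tip, in every worker. Positions 4–6 respond more strongly to water, with spikes that sorting cannot distinguish from those of the main sugar neuron. Left uncorrected, these can make the threshold look too low. However, dissolved sugars can silence water firing, so a blank subtraction or an additive position effect overcorrects and can make it look too high.

The evidence for this pattern is narrow. Begin with a pilot applying water to all six positions, plus nonstimulating lactose at several strengths to follow the background. Commit to your positions before viewing the test sugar responses.

For the main recordings, present demineralized water and then your series, resting each hair at least three minutes between touches. Count spikes 0.1–1.1 seconds after the contact artifact, dropping the extra spike in doublets under 2.5 ms. Fit `spikes ~ concentration + (1|bee) + (1|bee:hair)` with concentration as a factor, and check residuals. Report the lowest step significantly above water after multiplicity correction, along with the step beneath it.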